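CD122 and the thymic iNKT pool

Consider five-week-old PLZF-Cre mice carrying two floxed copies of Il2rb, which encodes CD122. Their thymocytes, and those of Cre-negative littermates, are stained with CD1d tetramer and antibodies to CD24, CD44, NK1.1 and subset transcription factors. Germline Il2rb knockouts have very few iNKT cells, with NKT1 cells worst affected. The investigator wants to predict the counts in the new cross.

Expect roughly normal numbers, stages and subsets. Although PLZF appears just after positive selection, deletion is rare at stage 0, builds through stages 1 to 3, and stays incomplete. Even deleted cells keep some CD122, and they mature despite reduced Bcl-2. Reasoning from promoter onset therefore greatly overstates the defect.

To check your colony, genotype each sorted stage and calculate residual CD122 fluorescence as (deleted − background) / (stage-matched control − background). Predict depletion only where most cells lose the receptor before needing it. Normal counts show only that this partial loss is tolerated.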